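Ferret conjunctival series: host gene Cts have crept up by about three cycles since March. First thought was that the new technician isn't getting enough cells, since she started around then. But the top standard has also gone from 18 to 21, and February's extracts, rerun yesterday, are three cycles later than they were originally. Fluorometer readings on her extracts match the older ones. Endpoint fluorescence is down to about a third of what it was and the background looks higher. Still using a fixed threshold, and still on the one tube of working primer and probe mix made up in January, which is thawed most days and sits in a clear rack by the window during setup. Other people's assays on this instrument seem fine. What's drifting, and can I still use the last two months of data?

Your working primer and probe mix is almost certainly deteriorating, most likely the probe. Light bleaches the reporter, while probe breakdown frees it from the quencher and raises the background. The weaker curves then cross your fixed threshold later. The technician's sampling can't explain the same shift in the standard and February's extracts.

To confirm and fix it:

1. Make fresh mix from the stocks and run it beside the January tube, using the standard curve and a few February extracts. If the top standard returns to about 18 with its old plateau, you have your answer.
2. If both are poor, try a new lot of master mix, then order new probe and primers, as the stocks may have suffered too. An instrument fault is unlikely with other assays behaving.
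3. Freeze single-use aliquots at -20 °C in the dark, and set up away from the window. Chart the top standard's Ct and plateau on each run to catch any future drift.

Much of the data should be usable, but don't compare raw Cts across months. Quantities calculated from standards on the same plate should largely hold, because samples and standards shifted together. Check that each run's efficiency is roughly 90 to 110%, with R² of at least 0.98 and the low standards still detected. Reanalyse with the threshold in each run's exponential phase, using a consistent rule.

Clear positives stand, but repeat negatives, weak positives and samples rejected for a late host gene if they relied on this mix. Take particular care with delta Ct results: if the target assay uses a separate, healthy mix, a three-cycle host shift inflates normalised values about eightfold. Don't simply subtract three cycles, since the drift was gradual.

Finally, rerun 10 to 12 extracts spanning the period with fresh mix. If they agree with the values from their original standard curves, keep the data and document the issue. If not, rerun the affected plates from the stored extracts.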